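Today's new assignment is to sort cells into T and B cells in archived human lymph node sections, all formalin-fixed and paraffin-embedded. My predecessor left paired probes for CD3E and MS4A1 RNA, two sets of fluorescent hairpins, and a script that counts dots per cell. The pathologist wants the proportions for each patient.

I should tune hairpin concentration as well as HCR time. The standard 60 nM left overnight can add nonspecific dots that my script would count, while a short reaction sacrifices the brightness I need in autofluorescent tissue. I'll therefore dilute each 3 µM hairpin 1:500, to 6 nM, and still amplify for 12 to 16 hours. That reportedly lowers background and leaves dots countable enough for classification. Since only one laboratory's experience supports it, I'll try 6, 20 and 60 nM with and without probes, keeping the lowest that preserves known positives.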